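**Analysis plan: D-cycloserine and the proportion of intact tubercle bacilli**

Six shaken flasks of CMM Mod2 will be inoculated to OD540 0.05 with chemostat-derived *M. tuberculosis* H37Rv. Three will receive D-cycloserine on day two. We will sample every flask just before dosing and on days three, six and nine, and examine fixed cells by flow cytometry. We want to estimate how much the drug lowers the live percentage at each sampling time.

**Preparation.** Staining will precede fixation. Each 100 µl sample will receive 0.5 µl calcein violet-AM (one aliquot freshly dissolved in 25 µl DMSO) and 1 µl of 20 µM Sytox green. After one dark hour at 37°C, cells will be pelleted and fixed for 30 minutes in HBSS with 4% formaldehyde. Removal from containment will follow locally validated inactivation rules.

**Gates.** Unstained cells will define the calcein threshold, stained young untreated cells the live gate's Sytox boundary, and stained heat-killed cells the dead gate.

**Baseline.** Young cultures in this system read about 90–95% calcein-only. A much lower pre-dose value will prompt examination of gates, culture age, dye freshness and clumping, since attributing it to the envelope or fixative would understate starting health.

**Comparison.** Beyond about day four, untreated cultures lose calcein-only cells, chiefly to the double-positive population. Change from day two would therefore confound ageing with treatment. Calcein-positive cells can also fail to form colonies after antibiotics. For each day, we will report the untreated minus treated calcein-only percentage, alongside that day's colony counts.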